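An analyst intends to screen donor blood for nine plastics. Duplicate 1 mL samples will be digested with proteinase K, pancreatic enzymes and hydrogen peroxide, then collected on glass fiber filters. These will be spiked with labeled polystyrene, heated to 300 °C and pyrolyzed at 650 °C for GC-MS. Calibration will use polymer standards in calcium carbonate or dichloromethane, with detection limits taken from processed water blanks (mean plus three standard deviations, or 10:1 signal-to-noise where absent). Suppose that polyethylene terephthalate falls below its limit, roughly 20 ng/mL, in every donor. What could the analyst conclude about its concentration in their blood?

The analyst could report that polyethylene terephthalate (PET) was not detected, but could not conclude that the blood contains less than 20 ng/mL.

That limit comes from water blanks and clean standards, so it applies to blood only if PET is recovered and responds equally well there. This is doubtful for PET in particular. Its pyrolysis products, including benzoic acid and vinyl benzoate, are sensitive to the surrounding material. Salts, iron and nitrogen-containing residues from blood can trap acidic products or redirect the breakdown, substantially reducing the measured marker. Labeled polystyrene will not correct for this, because it depolymerizes to styrene by different chemistry and may respond normally while PET is suppressed. Added after filtration, it also misses preparation losses.

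If the overall response were one fifth of the standard's, for example, blood containing 80 ng/mL would read as 16 and go undetected. The analyst should spike blood with PET particles before digestion, at around 20 ng/mL and several higher levels. The lowest level reliably detected would provide a defensible upper bound.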